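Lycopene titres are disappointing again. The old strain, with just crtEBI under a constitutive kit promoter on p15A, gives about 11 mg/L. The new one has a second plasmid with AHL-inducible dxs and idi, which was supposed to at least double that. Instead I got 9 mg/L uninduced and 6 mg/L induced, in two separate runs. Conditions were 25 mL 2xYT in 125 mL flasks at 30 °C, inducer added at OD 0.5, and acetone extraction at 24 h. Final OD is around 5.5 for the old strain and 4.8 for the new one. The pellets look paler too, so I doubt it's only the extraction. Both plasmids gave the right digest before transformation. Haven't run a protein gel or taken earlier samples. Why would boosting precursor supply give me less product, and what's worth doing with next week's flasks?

Most likely you've overshot. Excess Dxs burdens cells, and prenyl diphosphates can become toxic if CrtEBI can't keep up. Leak or plasmid burden would explain the uninduced drop.

- Test overexpression with 0, 1, 3, 10 and 100 nM AHL, alongside the old strain and an empty second vector. If low doses win, use a weaker RBS or lower copy number.
- The crt plasmid may be unstable. Confirm the second origin isn't also p15A, then plate harvested cells with and without selection. White colonies suggest loss or mutation, so retransform with fresh antibiotics.
- If the kit promoter is J23101, J23102 or J23104, LuxR plus AHL may be repressing crtEBI, which would also favour low doses. To check, give the old strain a vector carrying only luxR. If AHL lowers its titre but not the empty vector strain's, try another promoter, such as J23100.
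- Production may just be delayed, so sample at 24 and 48 hours, comparing titre per OD and keeping extracts dark.

If no dose helps and colonies stay red, strengthen crtEBI before pushing precursors further.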